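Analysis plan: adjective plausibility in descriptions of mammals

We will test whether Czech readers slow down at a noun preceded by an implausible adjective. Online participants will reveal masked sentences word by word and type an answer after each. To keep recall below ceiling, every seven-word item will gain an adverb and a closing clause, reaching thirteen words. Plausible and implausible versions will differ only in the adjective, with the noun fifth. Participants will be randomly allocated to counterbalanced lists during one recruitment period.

Most analysts would begin by comparing log reading times on the noun between the two versions, and that is the right analysis here.

Lengthening causes trouble when a short-sentence group serves as the baseline for longer sentences. In online Czech moving-window reading with typed answers, groups given lengthened items spend about a quarter less time on unchanged words, and that difference can be mistaken for an experimental effect. In this study, however, every comparison is between thirteen-word sentences, at the same position, within one randomized experiment. The conditions share their length, participants, testing period and software. No length correction or preliminary length test is needed.

The analysis will proceed as follows.

1. Each participant will see one version of every item and equal numbers from both conditions, so that plausibility varies within participants and within items.
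2. Exclusion rules for participants and extreme times will be fixed before collection and applied without reference to condition.
3. The primary outcome will be log reading time at word five. Word six will be a secondary outcome, because processing difficulty often spills over onto the next word.
4. Plausible versions will be coded −0.5 and implausible versions +0.5. Trial number will be standardized.
5. We will fit log(reading time) ~ plausibility * trial + (1 | participant) + (1 | item), adding participant and item slopes for plausibility where the data support them.
6. The plausibility coefficient b will be expressed as 100 × (exp(b) − 1), with its 95% confidence interval transformed in the same way. A positive value will mean slower reading after an implausible adjective.
7. Typed answers will be scored against a prepared key and analyzed separately with a logistic mixed model.

We will recruit directly for the main experiment and report the noun contrast as the effect of plausibility in these thirteen-word sentences.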